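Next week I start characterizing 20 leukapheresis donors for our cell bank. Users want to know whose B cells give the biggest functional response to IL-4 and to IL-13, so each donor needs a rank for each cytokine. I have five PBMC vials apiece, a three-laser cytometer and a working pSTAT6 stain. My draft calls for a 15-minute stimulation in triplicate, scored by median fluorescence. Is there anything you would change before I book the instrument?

Base both rankings on CD23 induction at about 24 hours, and move pSTAT6 to a separate 30-minute aliquot. Some donors express plenty of IL-13Rα1-LOR1a, a receptor with a shortened tail that still activates STAT6 yet interferes with the responses that follow. Your draft could advertise them as excellent responders, however well the triplicates agree.

Prepare B cells with a negative-selection kit and divide them among medium, IL-4 and IL-13. The next day, stain with a viability dye, anti-CD19 and anti-CD23. A donor's score is the percentage-point gain in CD23-positive live B cells over their own medium well, harvested at the same time. CD23 fades after plating, which rules out freshly isolated cells as the reference.

First try a few donors at several doses around 20 ng/mL, reading at 24 and 48 hours. Should IL-4 make almost everything positive, reduce it or score background-subtracted median CD23 fluorescence.

The evidence comes from few donors for IL-13 and from engineered cells for IL-4. IL-4 can also bypass IL-13Rα1 through the common gamma chain receptor, so its mismatch may be smaller. Graph CD23 gain against pSTAT6 for each cytokine to find out.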